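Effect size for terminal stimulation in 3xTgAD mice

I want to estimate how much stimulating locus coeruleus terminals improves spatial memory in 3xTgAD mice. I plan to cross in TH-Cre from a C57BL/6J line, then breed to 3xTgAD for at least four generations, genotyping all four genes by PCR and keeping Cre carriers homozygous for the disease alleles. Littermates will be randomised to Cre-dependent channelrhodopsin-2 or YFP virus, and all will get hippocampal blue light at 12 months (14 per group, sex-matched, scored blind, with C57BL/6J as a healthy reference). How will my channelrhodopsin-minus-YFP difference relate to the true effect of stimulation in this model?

If your estimate proved wrong despite clean controls, I would look first at something both arms share, namely the background brought in with Cre. Randomising littermates prevents it from confounding the comparison, but it could still alter pathology and hence the room for rescue. However, four backcrosses leave only roughly 3–6% donor genome, plus the region around Cre, and 3xTgAD already has a mixed C57BL/6 and 129 background. With the disease alleles homozygous again, it would take a strong modifier of the stimulation response to matter, which is unlikely.

The other quiet failure would be mistaking hemizygous APP/tau carriers for homozygotes, giving milder disease in both arms. A simple presence-or-absence PCR cannot distinguish them, but a quantitative or insertion-site assay does, and your selection of homozygotes presupposes one.

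Your channelrhodopsin-minus-YFP difference should therefore be an essentially unbiased estimate of the effect of this stimulation protocol in 12-month-old 3xTgAD mice, since Cre, surgery, virus and light are matched. With 14 per group, the 95% interval will be roughly ±0.8 standard deviations, probably much larger than any background effect. C57BL/6J is only an approximate healthy benchmark, but it does not enter that difference.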